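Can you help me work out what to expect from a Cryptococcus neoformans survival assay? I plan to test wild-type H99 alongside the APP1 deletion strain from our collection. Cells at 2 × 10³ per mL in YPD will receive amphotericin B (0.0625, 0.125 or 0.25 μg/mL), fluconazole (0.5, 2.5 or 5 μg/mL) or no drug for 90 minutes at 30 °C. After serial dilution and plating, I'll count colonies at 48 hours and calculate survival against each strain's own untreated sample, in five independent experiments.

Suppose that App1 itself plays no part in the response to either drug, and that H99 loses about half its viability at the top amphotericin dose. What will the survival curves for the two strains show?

I'll take the drugs separately. Amphotericin binds existing ergosterol and can kill within 90 minutes. Fluconazole depletes ergosterol as cells grow, and this exposure is shorter than one doubling, so the cells should recover once plated.

Could the deletion strain carry an unrelated defect? It could, but it would need to alter something like membrane sterols or stress tolerance enough to shift killing visibly, and nothing here suggests that. Normalising to its own untreated sample removes differences in inoculum and plating efficiency. If a reproducible gap appeared, I would test a complemented strain before attributing it to App1.

I also want to check the colony numbers. At 2 × 10³ cells per mL, 100 µL gives about 200 colonies undiluted but only 20 after one tenfold dilution. I would therefore include undiluted plates, where the agar will dilute any drug carried over roughly 200-fold.

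I expect the two strains' curves to overlap within experimental scatter. With amphotericin, both should decline from near 100% at the lowest dose to about 50% at 0.25 µg/mL. With fluconazole, both should stay roughly flat near 100%, perhaps dipping slightly because untreated cells divide a little. That flat line would say little about fluconazole susceptibility, which needs a growth assay over about 72 hours.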